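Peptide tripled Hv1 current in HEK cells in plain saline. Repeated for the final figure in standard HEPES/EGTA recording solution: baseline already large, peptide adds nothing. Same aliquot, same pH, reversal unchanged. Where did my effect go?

The EGTA has probably masked it, so go back to a bath without chelator. In HEK cells, EGTA alone can shift Hv1 activation so far negative that an activator has nothing to add, whether it acts directly or just relieves inhibition by trace zinc. How much of EGTA's effect is metal removal is unsettled.

On the same cell, apply plain saline, peptide, a wash, 1 mM EGTA, then EGTA plus peptide. Use magnesium in place of calcium throughout, and readjust the pH after adding EGTA.

- If EGTA alone raises the current and peptide adds nothing, it is masking, which fits either mechanism. Omitting EGTA from your recording solution should restore the effect. If not, try adding about 1 µM zinc.
- If EGTA does little alone but prevents the response, the peptide may need a metal to act, so record without chelator. If merely omitting calcium abolishes the response, put that back.
- If peptide still works with EGTA, your large baseline may have hidden it through saturation or proton depletion. Use shorter pulses near threshold and cells with lower expression.

Show both conditions in the final figure. Before claiming direct activation, check that the response survives in H140A, which binds zinc poorly, and test binding, for example by FRET. Buffering free zinc with tricine also tests for simple scavenging, provided the baseline leaves room for activation. A scrambled peptide won't settle that, since it may still bind zinc.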